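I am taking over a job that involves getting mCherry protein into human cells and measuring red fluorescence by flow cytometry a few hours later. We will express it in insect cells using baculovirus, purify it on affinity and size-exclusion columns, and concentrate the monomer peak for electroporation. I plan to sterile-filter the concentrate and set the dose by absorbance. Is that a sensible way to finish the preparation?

I will filter the concentrate through the usual low-binding membrane and measure the filtrate's absorbance. Filtration severely reduces protein delivery, with little change in gene titre, when concentrated baculovirus particles are carrying passively loaded cargo. Here the virus only drives production. My sample is purified monomer, so delivery depends on neither an envelope nor cargo-rich particles, and absorbance measures the very protein I am dosing. I will calculate the volume from that reading and electroporate the filtered mCherry as planned.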